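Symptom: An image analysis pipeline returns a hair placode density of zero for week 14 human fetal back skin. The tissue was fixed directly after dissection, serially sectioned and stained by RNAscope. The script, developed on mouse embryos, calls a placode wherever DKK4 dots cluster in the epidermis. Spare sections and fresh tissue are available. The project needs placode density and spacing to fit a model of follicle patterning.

Likely cause: The count depends on a transcript that is abundant in mouse placodes but sits at background in uncultured human fetal skin, even where other WNT targets are expressed. Lowering the detection threshold would feed the spacing of noise into your model. A positive whole-skin RT-PCR would not justify that change, because trace RNA can produce a band.

Remedy: Stain the spare sections for EDAR, FGF20 or SHH. Define placodes by focal signal and morphology, then recalculate density and spacing from those positions. Signal from these genes also shows that the RNA survived.

Verification: The evidence for this species difference is narrow, so check it locally. Culture fresh human skin for about 20 hours with either vehicle or 250 ng/mL WNT3A plus 500 ng/mL RSPO2. Expect faint DKK4 with vehicle and much more with stimulation. That outcome validates the probe and lets you describe blank native placodes as below detection. Blank stimulated tissue means that the probe or stimulation needs attention. Keep explants out of the spacing dataset, since culture alters expression.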